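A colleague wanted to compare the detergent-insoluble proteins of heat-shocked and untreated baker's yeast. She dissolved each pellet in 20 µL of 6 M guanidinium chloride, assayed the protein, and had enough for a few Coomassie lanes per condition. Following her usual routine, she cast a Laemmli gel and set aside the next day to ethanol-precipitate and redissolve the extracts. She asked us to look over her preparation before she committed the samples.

The useful detail is the 6 M guanidinium, which is only a twofold dilution away from a concentration she can run directly. Cleanup is customary because guanidinium forms an insoluble salt with dodecyl sulfate and disturbs stacking. Even so, enough protein can enter the gel to give resolved bands, so her extra day, with its risk of losing small pellets, is probably unnecessary.

She should add 20 µL of water to each extract, putting all of them at 3 M, and match loads using the halved protein concentrations. She then boils four parts sample with one part 5× Laemmli buffer and loads at once. The gel runs at 80 V until solid has appeared in the wells and the dye is inside the stacking gel. Only then should she cut the power, rinse out the wells, and renew the buffer in the gel compartment. Rinsing sooner could wash protein away. The remaining run and staining are routine.

This approach has had little testing, so she should include standard proteins with and without guanidinium in distant lanes. Ethanol precipitation remains her fallback.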